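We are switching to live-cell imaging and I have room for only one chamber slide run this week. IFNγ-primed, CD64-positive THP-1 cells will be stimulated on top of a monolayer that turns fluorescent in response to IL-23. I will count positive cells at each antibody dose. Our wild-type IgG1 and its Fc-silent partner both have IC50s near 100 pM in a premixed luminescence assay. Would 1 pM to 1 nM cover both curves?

That range would probably end around the midpoint of the silent antibody's curve. Plan on 0.5-2 nM for its IC50 and about 100 pM for the wild type.

On a slide, just as in a plate, secreting cells expose their neighbors to fresh, concentrated cytokine for hours. This appears to cost about tenfold in potency compared with premixing. An intact Fc recovers the loss by docking on producer CD64, but you should not count on it beating the premixed value.

Use twelve threefold dilutions from 200 nM, adding antibody with the stimulus. If chambers are scarce, widen the spacing and keep the top dose. Include unstimulated and antibody-free chambers, and score every dose when the antibody-free response peaks. Fit four-parameter curves and make sure both ends flatten.

When you can, image reporters given antibody premixed with conditioned medium, and express each co-culture IC50 relative to that baseline. This separates the change of instrument from the change of biology. The tenfold estimate comes from a narrow evidence base, and your chamber geometry may alter it.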